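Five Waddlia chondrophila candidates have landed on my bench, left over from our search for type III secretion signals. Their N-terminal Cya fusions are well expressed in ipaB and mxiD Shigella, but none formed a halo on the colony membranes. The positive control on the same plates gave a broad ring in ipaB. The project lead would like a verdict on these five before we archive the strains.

Most people would run a signal predictor and shelve whatever scored poorly. But software misses real signals, and so do colony membranes, even with good controls. I will test all five in liquid.

From exponential cultures of each strain, I will immunoblot Cya in pellets and in supernatants concentrated about 25-fold relative to them. Each construct must pass reprobing, with cAMP receptor protein only in the pellet to rule out lysis and IpaD in the ipaB supernatant to verify secretion.

Because these fusions are plentiful, a faint band will not persuade me. I want the released share, (S/c)/(S/c + P), where S and P are unsaturated supernatant and pellet readings and c is the ratio of culture volumes in those respective lanes. Lacking a validated cutoff, I will run known secreted and non-secreted fusions too.

A clear ipaB-specific share means a signal. Nothing, or a trace despite very high expression, means no signal and prompts a check of start codons and orthologs. I will withhold judgment if mxiD releases the fusion or if expression or controls fail.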